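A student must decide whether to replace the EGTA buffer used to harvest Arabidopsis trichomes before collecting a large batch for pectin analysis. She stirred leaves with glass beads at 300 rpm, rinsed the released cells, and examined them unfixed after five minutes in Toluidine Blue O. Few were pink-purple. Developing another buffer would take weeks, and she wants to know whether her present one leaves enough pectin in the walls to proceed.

Start from the two ways a trichome can look colourless: its pectin is gone, or dye has yet to reach it. Thus, pale cells = cells lacking stainable pectin + cells still awaiting dye. Only the first term could count against the buffer, and only the second shrinks with waiting.

After vortexing, the second term is small within five minutes. After gentle stirring, it can include most cells, presumably because they remain intact, and it takes about an hour to fade. Her early reading therefore cannot demonstrate extraction.

She should mix 20 µL of suspension with 20 µL of 0.02% (w/v) aqueous dye and keep the closed tube dark at room temperature for 60 minutes, alongside a vortexed positive control. She should then divide pink-purple trichomes by all trichomes examined. Since an hour is approximate, a 120-minute reading will show whether that fraction is still climbing.

If most cells colour, the stain gives no reason to change buffers, though it cannot exclude partial loss. Persistent paleness warrants a Ruthenium Red check before she reformulates anything.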